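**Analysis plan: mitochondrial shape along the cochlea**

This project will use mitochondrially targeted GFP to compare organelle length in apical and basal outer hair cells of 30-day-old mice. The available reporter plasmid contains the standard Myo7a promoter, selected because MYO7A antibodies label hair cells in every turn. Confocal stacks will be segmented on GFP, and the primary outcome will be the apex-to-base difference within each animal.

We will substitute a CAG, floxed-stop, mitochondrial GFP and polyA cassette, activated by Gfi1-Cre. The original promoter would leave the basal group essentially unlabeled, because it reflects just the canonical isoform, which favors inner hair cells and fades in outer hair cells from weak at the apex to negligible at the base. Antibody labeling there is thought to reflect a second transcription start. Segmentation will proceed only after day 30 samples, imaged identically, show adequate GFP-positive fractions and GFP-to-MYO6 ratios in the outer hair cells of each turn.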